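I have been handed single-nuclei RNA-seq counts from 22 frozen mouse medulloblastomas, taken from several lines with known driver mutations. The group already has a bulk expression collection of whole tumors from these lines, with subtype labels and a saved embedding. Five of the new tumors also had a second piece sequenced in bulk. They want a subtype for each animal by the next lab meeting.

My first decision is which nuclei to add up. Whole-tumor references tempt me to use them all, but nuclear recovery and RNA content vary by cell type, so that sum need not recreate bulk tissue. Trapped cerebellum could also drag a tumor toward references rich in normal brain.

I will therefore identify neoplastic nuclei by markers and inferred copy number, and sum only their raw counts per mouse. I will note the neoplastic fraction and keep an all-nuclei sum for comparison.

Each set then needs quantile normalization to the reference's log scale. For every gene, I will subtract the mean gap between my tumors and the reference expectation for their genotypes. Then I can take the reference's clustering genes, impute missing ones, center them as the reference was centered, project into the saved embedding, and read the neighbors' labels.

If the two versions disagree, I will favor the neoplastic call and see which normal cells were plentiful. Other labs report mixed results, so I must check which version lands nearer my five bulk partners.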